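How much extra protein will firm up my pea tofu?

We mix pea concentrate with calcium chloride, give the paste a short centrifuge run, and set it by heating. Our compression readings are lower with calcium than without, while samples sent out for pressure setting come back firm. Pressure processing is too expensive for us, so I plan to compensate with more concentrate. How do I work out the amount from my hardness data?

**Best answer:** A dose calculated from hardness could have you buying protein to compensate for holes. Calcium can gel the paste enough to hold air through centrifuging. Heating then enlarges the bubbles, while pressure shrinks them.

First, photograph slices made with and without calcium, and compare their small-strain storage moduli at 1 rad/s. A lower modulus without holes supports reformulating. A steady modulus with bigger holes suggests defects, so try degassing before gently adding calcium. That remedy is unproven, so confirm that holes decrease, then remeasure hardness to see what shortfall remains.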